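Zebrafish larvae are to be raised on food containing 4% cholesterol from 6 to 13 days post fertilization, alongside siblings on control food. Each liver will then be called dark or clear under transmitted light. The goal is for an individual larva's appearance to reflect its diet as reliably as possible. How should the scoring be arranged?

The usual choice is to score the next day, but that leaves about a quarter to a third of cholesterol-fed livers clear, with or without fasting. Define separation as the dark fraction on cholesterol minus the dark fraction on control food. On day 14, it cannot exceed roughly three quarters, however clear the controls are. After a 48-hour fast, the first fraction is close to one while controls stay clear, so separation nears its maximum. Therefore, fast both groups for 48 hours after their last meal and score on day 15.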